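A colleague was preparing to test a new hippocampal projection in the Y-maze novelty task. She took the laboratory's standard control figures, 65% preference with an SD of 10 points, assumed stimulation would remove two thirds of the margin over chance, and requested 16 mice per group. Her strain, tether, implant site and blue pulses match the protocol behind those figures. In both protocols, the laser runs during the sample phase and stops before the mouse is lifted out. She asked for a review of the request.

The request is sound. The point to examine in a borrowed control mean is whether the light has moved to a different part of the trial. When illumination is shifted into the delay and test, even mice without opsin can lose their novel-arm preference, perhaps because the flashes distract them while they are being scored. An older baseline can then promise room for a deficit that no longer exists.

Her laser is off before the delay begins, just as it was when the reference figures were collected. Nothing flashes during scoring, and the controls will have the same experience as their predecessors. The existing mean is therefore the appropriate estimate, and she has no reason to discount it or add a pilot of light timing.

The arithmetic also holds. The expected difference is two thirds of 15 points, or 10 points. For 80% power at a two-sided 5% level, 16 × 10²/10² gives 16 mice per group. She should go ahead with concurrent fluorophore controls, make the routine check against chance, and compare the groups as planned.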